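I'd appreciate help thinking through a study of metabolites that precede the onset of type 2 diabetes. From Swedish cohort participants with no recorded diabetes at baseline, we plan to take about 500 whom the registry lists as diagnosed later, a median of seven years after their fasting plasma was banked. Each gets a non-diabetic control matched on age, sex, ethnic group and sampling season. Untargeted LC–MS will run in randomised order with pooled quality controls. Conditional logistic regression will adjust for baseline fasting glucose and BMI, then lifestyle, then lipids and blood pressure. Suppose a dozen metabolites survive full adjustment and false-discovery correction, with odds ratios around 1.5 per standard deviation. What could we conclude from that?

The main question is whether the samples really predate the disease. Type 2 diabetes can go unrecognised for years, so an absent registry entry does not guarantee its absence at baseline. Some future cases may already have been diabetic, with metabolic changes that would look predictive.

The design limits this considerably. Baseline fasting glucose is available, so anyone at or above 7.0 mmol/L can be identified, and adjustment already removes much of the signal attributable to existing hyperglycaemia. People with diabetes detectable only by glucose challenge or HbA1c could remain, but with a median of seven years to diagnosis they are probably a modest minority. An odds ratio of 1.5 per standard deviation corresponds to a case-control difference of roughly 0.4 standard deviations. If, for illustration, a tenth of cases had hidden diabetes, they would need shifts of about four standard deviations, independent of fasting glucose, to produce that alone. This is implausible across a dozen metabolites. Excluding diabetic-range baseline values and diagnoses within the first two or three years is a simple confirmation, and should leave most estimates similar.

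A separate issue is that glucose, BMI and lipids capture insulin resistance and liver fat only partly. These processes could account for much of the association. That matters for causal claims, but a metabolite reflecting early insulin resistance is still a true antecedent of diabetes.

The reasonable conclusion is that these metabolites are associated with later type 2 diabetes, years before diagnosis and beyond the measured conventional risk factors. They are credible candidate early markers, although correlated metabolites may represent fewer than twelve distinct pathways. The result would not establish that they cause diabetes or usefully improve clinical prediction. The next steps are to confirm their identities against authentic standards and test their added predictive value in an independent cohort.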